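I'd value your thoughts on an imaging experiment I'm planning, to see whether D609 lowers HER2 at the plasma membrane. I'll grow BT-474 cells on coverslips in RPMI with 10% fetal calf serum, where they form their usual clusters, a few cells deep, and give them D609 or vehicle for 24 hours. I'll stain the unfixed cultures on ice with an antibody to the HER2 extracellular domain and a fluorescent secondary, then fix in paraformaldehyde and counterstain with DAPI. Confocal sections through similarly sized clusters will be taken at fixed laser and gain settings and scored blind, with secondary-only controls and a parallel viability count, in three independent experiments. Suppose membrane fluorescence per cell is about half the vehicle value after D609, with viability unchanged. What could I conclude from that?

My first thought is whether antibody reaches the inner cells, since tight contacts and abundant HER2 could leave cluster centres dim. But these clusters are only a few cells deep and are matched for size, so that limitation should affect both arms similarly. To fake a halving, D609 would have to make about half the previously stained membrane inaccessible. That seems unlikely, and it would show as a changed edge-to-centre pattern. If anything, less HER2 would let antibody travel further and understate the drop. I can check the exposed outer cells in the same images.

I also wonder about antibody-driven internalisation or entry into dying cells. Staining on ice suppresses endocytosis, intact membranes exclude antibody, and viability is unchanged, so neither plausibly explains a twofold difference.

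I would conclude that 24 hours of D609 lowers antibody-accessible HER2 at the plasma membrane of BT-474 cells by roughly half, assuming the detector is not saturated. The design supports that reading. It does not tell me whether the cause is internalisation, degradation, shedding or reduced synthesis, or whether D609 acts through phosphatidylcholine-specific phospholipase C.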